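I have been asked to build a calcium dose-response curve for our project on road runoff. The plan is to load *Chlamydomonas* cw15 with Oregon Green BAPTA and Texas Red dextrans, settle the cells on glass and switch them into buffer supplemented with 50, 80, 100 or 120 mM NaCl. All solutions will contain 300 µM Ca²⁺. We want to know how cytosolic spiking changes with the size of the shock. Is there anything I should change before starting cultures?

Seeing cw15 next to calcium imaging makes me check which way the shock goes. This strain gives no detectable spikes when moved from buffer into nearly pure water, although about half or more of walled cells do. For a dilution experiment I would be ordering CC1021 or CC125.

But every step here adds NaCl. Under salt stress, cw15 spikes at much lower concentrations than CC1021, and its response is graded over 50-120 mM, exactly the range requested. It needs external calcium for that, and our solutions supply it. Moving to the walled strain would only cost me sensitivity at these doses.

That leaves the ordinary preparations. I will image the cell body about four times a second, divide green by red, smooth the traces and correct their baselines. Each dose gets a fresh coverslip so that one exposure cannot influence the next, and a switch into unsupplemented buffer gives me the zero point. I will plot responding fraction and peak height against NaCl concentration.

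I am starting the cw15 cultures as planned.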